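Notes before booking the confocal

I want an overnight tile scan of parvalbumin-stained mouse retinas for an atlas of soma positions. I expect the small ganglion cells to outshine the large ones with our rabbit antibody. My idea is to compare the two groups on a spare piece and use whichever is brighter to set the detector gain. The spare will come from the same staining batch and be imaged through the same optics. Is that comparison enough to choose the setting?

I should go ahead and set the gain from the spare piece. The quantity I need is how much light this particular stain sends to this particular detector, and I will be measuring exactly that.

It would be another matter if I wanted to say which cells make more parvalbumin. Large ganglion cells can be weak under one parvalbumin staining setup and strong under another, even when both mark the same population. For an expression claim, I'd need an independent antibody, retina without a reporter, and a dye swap. But whatever makes a cell bright here, it can saturate the detector just the same, and a different antibody's ranking would have no bearing on my setting. The atlas itself needs only clearly labeled cells.

So I'll sample several fields, find the brightest somata, and leave some headroom above them. Then I'll make sure the dimmer positive cells are still easy to see. I'll save those settings and start the scan with the one stain.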